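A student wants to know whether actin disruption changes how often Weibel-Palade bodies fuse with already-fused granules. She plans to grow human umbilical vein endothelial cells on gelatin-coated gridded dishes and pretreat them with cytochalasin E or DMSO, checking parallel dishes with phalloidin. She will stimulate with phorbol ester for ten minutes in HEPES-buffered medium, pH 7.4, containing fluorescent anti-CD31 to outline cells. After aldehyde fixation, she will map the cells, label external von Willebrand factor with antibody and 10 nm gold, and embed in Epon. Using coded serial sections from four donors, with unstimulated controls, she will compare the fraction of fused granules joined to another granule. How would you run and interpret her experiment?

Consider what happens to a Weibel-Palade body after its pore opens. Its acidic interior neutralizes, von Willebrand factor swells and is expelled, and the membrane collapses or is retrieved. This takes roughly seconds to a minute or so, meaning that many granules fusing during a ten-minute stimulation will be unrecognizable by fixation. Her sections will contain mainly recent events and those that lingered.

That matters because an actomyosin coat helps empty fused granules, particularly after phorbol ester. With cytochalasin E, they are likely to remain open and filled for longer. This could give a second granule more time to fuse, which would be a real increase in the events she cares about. Whether longer survival also skews the count is an empirical matter. The limited experimental data available suggest that it does little, since lingering granules mostly remain separate and cytochalasin by itself leaves the joined share about the same.

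So does anything else in her dishes hinder emptying? Antibody against von Willebrand factor would, if present during stimulation, and so would a pH low enough to prevent unfurling. Either can combine with the drug to inflate joining, even when both groups receive it. She applies that antibody only to fixed cells, however. The anti-CD31 present during secretion cannot crosslink the cargo, and her medium is at pH 7.4.

I would keep her design. She should score the coded sections, treat the four donors as paired replicates, and interpret the cytochalasin versus DMSO comparison as the effect of actin disruption.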